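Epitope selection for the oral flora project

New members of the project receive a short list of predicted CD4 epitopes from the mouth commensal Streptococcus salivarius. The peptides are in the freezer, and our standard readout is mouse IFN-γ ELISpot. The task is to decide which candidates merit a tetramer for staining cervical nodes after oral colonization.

1. Give each group one peptide in adjuvant, and give controls adjuvant alone. This multiplies rare cells that whole-bacterium immunization can leave undetectable.
2. On day 12, plate CD4 cells and presenting cells with killed whole bacteria, peptide or medium, separately. Bacteria test natural processing, which free peptide bypasses.
3. Subtract medium counts, and advance candidates only when both responses exceed those of controls, because even strong peptides may never be presented naturally.
4. Verify each tetramer in colonized versus sham mice, because this screen has been little tested across species.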